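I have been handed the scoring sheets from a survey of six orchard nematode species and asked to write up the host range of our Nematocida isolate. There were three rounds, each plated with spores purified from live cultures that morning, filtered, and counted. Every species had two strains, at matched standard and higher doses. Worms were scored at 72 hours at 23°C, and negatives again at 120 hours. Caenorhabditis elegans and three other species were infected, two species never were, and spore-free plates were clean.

My first move is to check the history of the spores behind the two negatives, and the sheets settle it: each round was plated on the day of purification. I can write this survey up as it stands.

I would hesitate if the inoculum had come out of the −80°C freezer. There is some evidence, though not much, that stored spores can stop infecting a marginal host while still doing well in C. elegans. In that case I would want the negatives repeated with a new preparation. These spores were never stored, so there is no storage loss to investigate and no reason to request another round.

Next come the ordinary checks. The infected C. elegans show that the exposure and scoring worked, and the clean spore-free plates give no sign of contamination. Filtering guards against infected source worms being mistaken for test animals. Doses were matched, so the species can be compared. The second strain, the higher dose, and the later inspection all gave a weak infection a fair chance to appear.

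Then I will tabulate infected and total animals by species, strain, dose, and round, noting meronts and spores wherever the sheets distinguish them. The four infected species go down as hosts.

For the other two, I will write that no infection was detected under the stated conditions. Beside each zero I will put the approximate 95% upper bound on the infected fraction, which is 3/n for n animals scored. A group of 100 would give about 3%. Each bound belongs to the inoculum used, and I will make no claim about strains we did not test.

Finally, the methods paragraph will give the doses, temperature, scoring times, and the same-day use of the spores, so that readers can judge the negatives for themselves. I can start on the table this afternoon.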